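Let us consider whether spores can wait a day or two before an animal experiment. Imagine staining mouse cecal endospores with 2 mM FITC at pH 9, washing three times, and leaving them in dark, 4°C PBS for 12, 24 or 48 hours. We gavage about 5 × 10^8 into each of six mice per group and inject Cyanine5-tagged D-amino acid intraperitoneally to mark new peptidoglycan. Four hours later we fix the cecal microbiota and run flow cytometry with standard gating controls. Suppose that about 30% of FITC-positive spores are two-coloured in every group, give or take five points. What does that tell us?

The first thing to weigh is whether the label survives the wait. FITC forms covalent thiourea bonds with spore surface proteins, and these should hold well for two days in cold, dark PBS. Your readout is also a proportion of FITC-positive spores, so uniform dimming would remove germinated and dormant spores together. To mislead you, fading would have to be substantial, selective and just enough to cancel a real change in germination. That is implausible, and you can check FITC intensity in the data you already collect.

Germinating spores can also shed their labelled coats, and some will not have made new wall by four hours. Either could make 30% an underestimate, but both should affect the groups similarly, since dormant spores change little in cold buffer without nutrients.

The result tells you that holding stained spores for 48 rather than 12 hours makes no appreciable difference to their measured germination in the gut, within about five percentage points. You can reasonably prepare them a day or two ahead. The 30% describes labelled spores recovered from the cecum, and you would need a freshly stained group only to claim that nothing changes during the first 12 hours.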